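Glance at a late chick embryo stained for RARβ, a gene switched on by retinoic acid, and you'd say the tailbud has hardly any signalling. You'd be wrong. Another target, Crabp2, shows it clearly, possibly because different receptors read that gene. Strong RARβ staining in the trunk proves only that the probe works.

Every reporter has needs of its own, and a control that meets them elsewhere can't vouch for your sample.

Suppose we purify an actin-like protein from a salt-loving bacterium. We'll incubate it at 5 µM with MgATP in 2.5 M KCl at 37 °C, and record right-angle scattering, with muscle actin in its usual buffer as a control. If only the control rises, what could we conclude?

Muscle actin is our trunk: it shows that the instrument works. The new protein must both assemble and make sufficiently large objects, so calling it a nonpolymerizer could underrate it.

At least one haloarchaeal actin pellets with ATP but scatters detectably only with a crowding agent, probably through bundling. For our bacterium, that is a suspicion to test. Incubate for three hours with ATP or ADP, spin at about 436,000 × g for 30 minutes, and look for an ATP-dependent pellet. If there is one, pilot scattering with 17.6% PEG 8000, alongside ADP and protein-free controls. Then fit a critical concentration from three-hour endpoints, and see whether it matches PEG-free pelleting, as it roughly does for the archaeal protein.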